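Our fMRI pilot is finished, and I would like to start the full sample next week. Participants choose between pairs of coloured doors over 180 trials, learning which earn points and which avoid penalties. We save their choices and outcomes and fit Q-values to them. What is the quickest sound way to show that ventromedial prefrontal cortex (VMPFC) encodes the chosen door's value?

A quick value-only map could mislabel confidence as value, since the two rise together and VMPFC activity correlates with both.

Before scanning further, add a rating between every choice and its outcome, asking the probability (50–100%) that the better door was picked. Z-score ratings and chosen values within participant and run, pooling reward and penalty trials. Let both modulate one cue regressor, with orthogonalisation off. In an independent VMPFC mask, test each coefficient and their paired difference. Report value coding beyond confidence only if value remains significant. Otherwise, that question stays open.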